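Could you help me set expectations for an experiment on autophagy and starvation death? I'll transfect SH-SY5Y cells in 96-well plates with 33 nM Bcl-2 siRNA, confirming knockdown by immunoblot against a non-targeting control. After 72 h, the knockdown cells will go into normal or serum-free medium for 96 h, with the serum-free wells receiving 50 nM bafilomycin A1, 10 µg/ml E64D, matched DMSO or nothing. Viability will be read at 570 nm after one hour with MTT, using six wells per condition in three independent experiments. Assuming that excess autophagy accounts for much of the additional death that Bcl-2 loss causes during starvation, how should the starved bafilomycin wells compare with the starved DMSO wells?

Let's draw the intended chain first. Losing Bcl-2 frees Beclin 1, starvation drives excess autophagy, and cells die. Blocking lysosomal degradation should then rescue some of them, provided they tolerate the blocker.

Now we put the timescales side by side. Bafilomycin at 50 nM is a roughly saturating dose that stops lysosomal acidification within about an hour, and flux assays typically use it for 2–6 h. We are applying it for 96 h. Throughout, V-ATPase inhibition also disrupts endosomal traffic, iron supply and the basal recycling that starved cells need. Substantial toxicity in SH-SY5Y is likely by roughly 24–48 h, and our cells lack both serum survival signals and Bcl-2's protection against apoptosis.

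Could rescue outweigh that? Suppose, for illustration, that starvation alone leaves 60% viability and knockdown lowers it to 30%. Perfect rescue doubles our signal, so bafilomycin only has to kill half the cells to cancel it. Over four days, we should expect it to kill most of them. It may also alter MTT reduction and formazan trafficking, but that is probably secondary to real cell loss.

So we should expect the starved bafilomycin wells to read below the starved DMSO wells, possibly near background, even though excess autophagy causes the extra death. E64D is gentler and more likely to show partial rescue. To test the idea, we should add ATG7 or Beclin 1 knockdown, or find a shorter or lower bafilomycin exposure that still blocks flux, and include inhibitor-treated fed and non-targeting wells to measure the drug's own toxicity.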